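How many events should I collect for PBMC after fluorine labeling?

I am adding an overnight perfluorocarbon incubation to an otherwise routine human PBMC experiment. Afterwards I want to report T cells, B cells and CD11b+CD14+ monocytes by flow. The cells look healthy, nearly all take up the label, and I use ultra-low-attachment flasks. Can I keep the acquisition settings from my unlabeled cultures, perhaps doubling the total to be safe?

Best answer: For monocytes, start with twenty times the events you would need without label. Their measured frequency can fall to roughly 5–12% of that in matched unlabeled cultures, despite those flasks and careful scraping. Good viability and uptake only describe the cells you recovered.

Use live events = desired monocytes / (unlabeled fraction × 0.05). If an identically cultured control has 3% monocytes and you want 750, collect 500,000. Divide that by your viable fraction and your staining and gating recovery to get the number to stain.

Treat this as a rough guide, because it has not been widely tested. Split samples from several donors, label half of each, and reset the factor a little below your worst labeled-to-unlabeled ratio.

Also report monocyte yield per flask as a separate check. Sticking and CD14 internalization are both possible causes, which you can investigate with a cold EDTA rinse and CD64 plus HLA-DR staining. Do not apply the factor to your T or B cells, since lymphocytes shift much less.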